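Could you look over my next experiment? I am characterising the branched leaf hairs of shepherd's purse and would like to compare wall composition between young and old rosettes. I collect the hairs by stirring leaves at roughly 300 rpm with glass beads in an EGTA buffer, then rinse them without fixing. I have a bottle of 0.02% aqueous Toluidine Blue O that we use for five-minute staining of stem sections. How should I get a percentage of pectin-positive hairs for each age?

The most important change is to give these hairs about an hour in the dye. Five minutes suits sections and vortexed Arabidopsis trichomes, but gently stirred Arabidopsis trichomes mostly still look transparent at that point and are pink-purple after an hour. The likely explanation, which is unproven, is that vortexing injures cells and lets dye enter. With your section protocol you could miss most positive hairs, and whichever age breaks more easily could seem richer in pectin.

Here is how I would proceed.

1. Harvest both ages using the same stirrer speed and duration. Vortex a spare sample to serve as a positive control for the dye.
2. Add 20 µL of your dye to 20 µL of rinsed hairs, giving 0.01%. Cap the tubes and keep them dark at room temperature.
3. Look at both ages after 5, 30, 60 and 120 minutes. The hour rests on qualitative observations in Arabidopsis, so you need to establish the timing for your species.
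4. Pick a single time by which the stained share has stopped rising at both ages, and use it for every sample.
5. Mount in water and classify whole hairs under brightfield as pink-purple, blue-green, mixed or faint/unstained. Even and speckled pink-purple both indicate acidic pectin. Disregard adhering clumps, which are probably leaf debris.
6. Divide each count by the total number of hairs examined. Do not discard colourless hairs or score only broken ends, as your percentage could then be measuring damage.

If many hairs stay pale, leave them longer before suspecting that EGTA has extracted the pectin. Ruthenium Red on another aliquot is a useful independent check, because release method does not visibly affect it in Arabidopsis. You can skip sucrose gradient purification, which reduces debris but will not speed up staining.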